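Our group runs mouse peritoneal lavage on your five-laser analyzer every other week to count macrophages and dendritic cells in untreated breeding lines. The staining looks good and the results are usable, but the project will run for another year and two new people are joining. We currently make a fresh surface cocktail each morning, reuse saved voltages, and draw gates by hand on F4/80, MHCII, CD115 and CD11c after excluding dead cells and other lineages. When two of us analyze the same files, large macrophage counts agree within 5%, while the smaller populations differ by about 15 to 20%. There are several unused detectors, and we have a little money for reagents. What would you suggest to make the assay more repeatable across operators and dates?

I would standardize the gating first. Your 15 to 20% difference arises on identical files, so it comes from analysis, probably where dim populations merge.

1. Build one template with written rules and example plots. Set the CD115 and CD11c boundaries using fluorescence-minus-one controls, fix the axis scaling, and analyze blind to genotype. Overlaying two operators' gates will show which boundary matters most. Give F4/80-low MHCII+ cells expressing both CD115 and CD11c their own gate, because they are a mixture of macrophages and DCs.

2. Spend the reagent money on better separation. CD102 (ICAM2) cleanly identifies large macrophages, CD226 helps identify small macrophages, and CD26 supports the DC gate. If you can add a fixation and permeabilization step, intracellular RELMα splits the CD115+ CD11c+ gate in untreated mice into positive macrophages and negative, probable DCs. Check that the negative cells are CD26-high, since the split may not be pure. I would buy RELMα and CD26 first, or CD226 and CD26 for a surface-only panel, titrate them, and use bright dyes with little spread from F4/80 and MHCII.

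3. Tie settings to bead targets. Saved voltages do not correct for drift, so run the same bead lot each session and adjust to fixed median intensities. Run fresh single-stain controls too.

4. Standardize collection. Use, for example, 5 ml of cold PBS with 2 mM EDTA, record the recovery, and stain within an hour. Keep everything on ice because CD115 is lost from warm cells.

5. Keep making fresh cocktail, using a fixed recipe, Fc block and constant conditions, such as one million cells in 100 µl for 30 minutes at 4°C. Reserve a year's supply of single lots if possible, especially for tandem dyes.

6. Add counting beads and aim for at least 1,000 events in the smallest gate, which gives about 3% counting error.

7. Run an aliquot of frozen pooled lavage each session to track drift. Freezing can alter CD115 and subset proportions, so compare it only with its own history.

Have the newcomers analyze five to ten archived files, aiming for agreement within 10% on the small populations. Automated gating is worth trying if the template cannot achieve that. Before switching, run the old and new panels together for two or three sessions so your earlier data remain comparable.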